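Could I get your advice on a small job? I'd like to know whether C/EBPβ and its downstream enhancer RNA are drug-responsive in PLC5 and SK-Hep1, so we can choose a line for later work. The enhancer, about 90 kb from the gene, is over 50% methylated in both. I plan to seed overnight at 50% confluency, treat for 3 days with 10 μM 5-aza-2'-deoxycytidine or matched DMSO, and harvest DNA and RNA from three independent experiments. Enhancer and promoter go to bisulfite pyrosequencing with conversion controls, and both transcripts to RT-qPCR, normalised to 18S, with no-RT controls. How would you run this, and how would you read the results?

I'd run it essentially as planned, and choose the line in which enhancer methylation falls and both transcripts rise reproducibly against DMSO.

The drug has to be incorporated during DNA replication, and it breaks down in warm medium, so add it fresh each day and keep the cells dividing. Three days allows roughly two doublings in untreated cells. Count viable cells at harvest, since 10 μM will probably slow growth. Take DNA and RNA from the same cultures, and DNase-treat the RNA, because CEBPB has no introns and primers can't distinguish its cDNA from genomic DNA.

I did wonder about the drug demethylating the whole genome, since C/EBPβ could rise through some other site. That would matter if you were claiming that this enhancer causes the rise. But you're asking which line responds to the drug, and a response by any route answers that. You're also measuring the enhancer's methylation and its transcript directly, so I wouldn't add anything for it.

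For the readout, first check that bisulfite conversion is essentially complete, that no-RT wells are blank or many cycles late, and that 18S is steady for equal RNA input. Then report methylation at each CpG and averaged across each region, and compare treated and DMSO ΔCt values, paired by experiment. Expect partial demethylation. As a rough guide, a fall of 15 to 20 percentage points with a doubling of both RNAs in all three experiments would be convincing. A promoter that starts out unmethylated will have little room to change.

If methylation falls but the RNAs stay flat, the drug worked and those transcripts are unresponsive under these conditions. If nothing moves, check the drug stock and cell division before dismissing the line. If both lines respond, take the one with the larger, steadier induction and healthier cells.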